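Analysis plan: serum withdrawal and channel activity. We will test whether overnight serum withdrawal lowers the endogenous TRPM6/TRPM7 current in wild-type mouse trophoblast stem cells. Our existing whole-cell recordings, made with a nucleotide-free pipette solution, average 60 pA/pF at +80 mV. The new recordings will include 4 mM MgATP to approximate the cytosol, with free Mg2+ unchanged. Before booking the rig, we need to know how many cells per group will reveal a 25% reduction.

**Expected amplitude.** We will not use 60 pA/pF as the control mean. Although overexpressed heteromers are reportedly insensitive to MgATP, native TRPM6 only shifts the IC50 from about 1.5 to 3.2 mM. Matching free Mg2+ does not prevent this inhibition. Our starting prediction is:

I = 60 / (1 + (4/3.2)^1.8) ≈ 24 pA/pF.

The difference to detect is therefore about 6 pA/pF, instead of 15.

**Pilot.** Because this prediction comes from a fitted curve, we will interleave nucleotide-free and 4 mM recordings, reading the plateau at around 400 seconds. If their ratio is far from 0.4, we will titrate MgATP and refit.

**Cell numbers.** For 80% power at a two-sided 5% level, we will use n ≈ 16(s/d)² per group. Here s is the standard deviation in the final solution, and d is a quarter of the control mean in that solution. Leak and noise do not shrink with the current, so the existing recordings could overstate power. If n is impractical, we will consider 2 mM, which should preserve about 70%, and repeat the pilot.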